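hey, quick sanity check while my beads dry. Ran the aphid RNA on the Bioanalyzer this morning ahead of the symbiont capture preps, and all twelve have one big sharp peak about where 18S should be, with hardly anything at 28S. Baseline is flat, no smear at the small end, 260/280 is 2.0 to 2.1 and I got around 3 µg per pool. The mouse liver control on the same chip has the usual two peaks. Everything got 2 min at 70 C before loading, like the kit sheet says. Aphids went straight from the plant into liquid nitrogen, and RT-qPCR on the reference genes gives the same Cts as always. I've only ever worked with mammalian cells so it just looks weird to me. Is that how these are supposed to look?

Yes, that's how good aphid RNA can look after heating, and I'd carry on with the preps. In most insects, the 28S rRNA has a "hidden break", leaving two halves held together by base pairing. At 70 C they separate and run almost on top of 18S, giving one big peak. Mouse 28S has no such break, so it survives.

There is one wrinkle: aphids, notably the pea aphid, are the classic reported exception that lacks the break, so I wouldn't assume that explanation for your species without checking. Still, degradation is a poor fit. It would give you a raised baseline and small fragments, whereas you have twelve sharp, matching traces and unchanged Cts.

To settle it, run heated and unheated aliquots of one or two samples side by side on your next chip, keeping the unheated ones on ice. If 28S comes back without heat, you have your answer. If it doesn't, check the peak's position against the ladder and mouse 18S, and compare 5' and 3' qPCR amplicons on oligo(dT) cDNA before committing your baits.

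Ignore the RIN, since it assumes a mammalian profile, and choose the fragmentation time for intact RNA. If your symbiont is Buchnera or another bacterium, use random priming and skip poly(A) selection, which would discard the transcripts you want.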